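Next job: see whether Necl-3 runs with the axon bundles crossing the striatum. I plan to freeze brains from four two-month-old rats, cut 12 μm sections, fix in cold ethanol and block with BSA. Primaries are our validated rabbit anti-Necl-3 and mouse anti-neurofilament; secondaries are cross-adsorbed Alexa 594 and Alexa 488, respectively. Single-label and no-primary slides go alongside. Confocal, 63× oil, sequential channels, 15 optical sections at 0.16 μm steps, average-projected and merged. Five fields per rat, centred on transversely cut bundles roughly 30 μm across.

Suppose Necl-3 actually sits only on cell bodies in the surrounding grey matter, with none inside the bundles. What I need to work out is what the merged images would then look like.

Start with the depth you are collapsing. Fifteen planes at 0.16 μm span about 2.2 μm, or roughly 3 μm once axial blur is included. Averaging could put a red cell body on top of green axons lying at another depth, but your bundles are about 30 μm wide and run through the section nearly along the optical axis. Even a 30° tilt shifts a boundary by only about 1.7 μm over that depth. To paint the core red, grey matter would have to intrude some 15 μm, roughly ten times as far. Projection can therefore blur the rim, but it cannot fill a transversely cut bundle with Necl-3 signal.

The other way to get red cores is signal that isn't Necl-3, from bleed-through or autofluorescence. It would have to approach the brightness of the labelled cell bodies to mislead you. Sequential imaging of these well-separated dyes with cross-adsorbed secondaries leaves little crosstalk, and two-month-old, ethanol-fixed brain has little lipofuscin or fixative fluorescence. Your single-label and no-primary slides will show that background directly.

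You should see green islands about 30 μm across, made of closely packed dots and short streaks of cut axons, with only background red inside. Red cell bodies, roughly 10–20 μm across and often appearing as rings around darker nuclei, will lie in the grey matter between them. Scattered green fibres will cross that grey matter too, so expect occasional yellow specks where they pass over a soma, or a thin yellow edge where a soma touches a bundle. The bundle interiors will stay green, and the merged images will correctly show that Necl-3 does not run with the bundles.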